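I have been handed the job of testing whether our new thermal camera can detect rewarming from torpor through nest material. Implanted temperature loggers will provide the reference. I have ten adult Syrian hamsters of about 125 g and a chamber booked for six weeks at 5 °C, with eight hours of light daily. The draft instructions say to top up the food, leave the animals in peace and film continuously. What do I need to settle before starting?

A hasty trial would yield six weeks of footage of warm hamsters, because well-fed animals take roughly three months to hibernate. I need food shortage as the trigger, with explicit welfare approval. I'll feed normally on days 0–20, aiming for 115–135 g, since heavy or briefly acclimated animals may cycle poorly. Then I'll remove hoards and give 10 g, 5 g the next day, and 3 g daily afterward. Torpor should start near day 31, leaving a few arousals to film. Water stays available, with daily breathing checks and agreed limits for rewarming and refeeding.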